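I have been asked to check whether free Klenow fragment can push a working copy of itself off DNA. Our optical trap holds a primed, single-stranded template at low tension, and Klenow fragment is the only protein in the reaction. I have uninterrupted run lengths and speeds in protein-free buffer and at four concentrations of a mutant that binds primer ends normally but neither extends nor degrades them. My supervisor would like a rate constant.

The natural first move is to plot speed divided by mean run length against mutant concentration. That would mislead at a fork where extra polymerase could bind and steady a helicase, lowering the spontaneous stopping rate. But my template is already single-stranded, and there is no helicase or other partner to stabilize. I can treat the mutant as a plain competitor. I will fit v/L = k₀ + k_ex·c with constant k₀ and report the slope, with its uncertainty, as the displacement constant. A flat line will mean no detectable displacement over this range.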